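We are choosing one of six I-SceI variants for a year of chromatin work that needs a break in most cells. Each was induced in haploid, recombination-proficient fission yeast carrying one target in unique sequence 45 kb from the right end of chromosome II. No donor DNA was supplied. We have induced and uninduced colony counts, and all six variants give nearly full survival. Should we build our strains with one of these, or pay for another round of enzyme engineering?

That decision depends on cutting, so first derive how cutting produces a colony count.

Let c be the fraction of cells with a break that is not simply rejoined, and r the fraction of those that still form colonies. Survivors are either intact or rescued:

S = (1 − c) + cr = 1 − c(1 − r).

Reading 1 − S as activity assumes that r is near zero. Here it may be near one. A dispensable terminal fragment is lost, and degradation can run roughly 20 kb inward to a repeat. Recombination with another copy, oriented the same way relative to its telomere, supplies a new end. The target is gone and cannot be recut. With r near one, S is near one for every c, so you may already own an excellent enzyme.

Make the decision as follows.

1. Look for essential genes between target and telomere. If there are none, search inward to the first essential gene for repeats shared with chromosome ends. Unique sequence at the cut is insufficient.
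2. Measure cutting during the first hours by quantitative PCR across the target, normalized to an uncut locus, with an inactive enzyme as control. Efficient cutting with normal plating disqualifies survival.
3. Make r small by moving the target to an internal site such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Confirm that cutting there kills.
4. Calculate S as induced divided by uninduced colony-forming units, divided by the same ratio for a no-site control. Now lower S means greater activity.
5. If several variants saturate the assay, shorten or weaken induction, then choose the best.

Evidence for this rescue comes from one terminal locus, so check yours by mapping several survivors with PCR over tens of kilobases inward and sequencing the junctions. Pay for more engineering only if measured cutting is inadequate.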